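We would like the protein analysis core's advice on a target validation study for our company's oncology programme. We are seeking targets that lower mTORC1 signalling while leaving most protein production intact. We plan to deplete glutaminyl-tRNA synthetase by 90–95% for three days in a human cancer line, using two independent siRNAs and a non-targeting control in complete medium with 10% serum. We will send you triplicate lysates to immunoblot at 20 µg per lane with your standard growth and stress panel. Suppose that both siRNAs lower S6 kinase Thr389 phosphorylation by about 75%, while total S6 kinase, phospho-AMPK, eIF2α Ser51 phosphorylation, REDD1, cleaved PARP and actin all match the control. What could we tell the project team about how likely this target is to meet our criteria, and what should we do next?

My first reading is encouraging, because two siRNAs agree and S6 kinase phosphorylation falls without loss of the protein. That makes an off-target effect unlikely, while the panel argues against energy stress, REDD1 induction and apoptosis. But does anything here show that protein production continues?

This enzyme supplies the charged tRNA for glutamine codons. Cells may have spare capacity, but removing 90–95% could well exhaust it. I would expect uncharged tRNA to activate GCN2 and raise eIF2α phosphorylation, so the flat signal looks reassuring. Yet that signal reflects both kinase and phosphatase activity, and GADD34 feedback can return it to baseline by day three. Elongation could remain starved of charged tRNA regardless.

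Does normal actin help? It is long-lived, and loading 20 µg per lane conceals any fall in protein made per cell. REDD1 turns over quickly, which is more reassuring, but increased transcription under stress could offset reduced translation.

I also note that blocking elongation often raises mTORC1 activity by sparing amino acids, so the decrease might reflect a real signalling role. However, sustained GCN2 activity can suppress mTORC1, so the direction doesn't establish selectivity either.

I would tell the team that depletion lowers this mTORC1 readout, but that the target is more likely than not to fail the protein production criterion at this depth of knockdown. My confidence is moderate, since I am inferring that from the enzyme's essential job and synthesis has not been measured.

Next I would measure it directly, using a short radiolabelled leucine pulse in complete medium, normalised to cell number, alongside Thr389 across graded knockdown. I would include cycloheximide to define background, and rapamycin matched for Thr389 suppression to estimate what reduced signalling alone costs. I would advance the target only if some level of depletion lowers signalling while preserving most synthesis.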